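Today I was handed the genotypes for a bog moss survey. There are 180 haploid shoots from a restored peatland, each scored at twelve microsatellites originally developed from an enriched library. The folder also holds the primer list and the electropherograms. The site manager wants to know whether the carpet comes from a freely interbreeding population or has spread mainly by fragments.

I will use r̄d, but first I need to know whether twelve primer pairs really mean twelve loci. A library can yield the same region twice. Overlapping markers would stay together through sex, while my permutations would shuffle them apart, making the moss look too clonal.

How much could that matter? With L equally variable markers, m fully redundant pairs add about m / [L(L−1)/2]. Two pairs here would add 2/66, or about 0.03. Removing clones leaves that bias in place, and a large sample makes it more likely to reach significance.

So positions come first. I will look for an assembly, align the primers, and group any markers that are nested, overlapping or adjacent. I must remember that separate contigs do not guarantee independence.

If there is no assembly, I will provisionally clone-correct, cross-tabulate alleles and run `pair.ia` in poppr. A constant size offset would suggest one repeat scored twice. A few unusually strong pairs would only hint at linkage, so I would present their removal as a sensitivity analysis.

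From each group I will keep the marker with the most dependable peaks, breaking ties by missing data and then by diversity. Only then will I redefine multilocus genotypes, confirm that the accumulation curve flattens, and do the final clone correction.

Next I will run `ia` with 999 permutations on all shoots and on the corrected set, which will be my main test. I will then repeat it with the other member of each pair, expecting agreement. If significance needs both members present, I will attribute it to redundancy.

Any association left over could reflect mixed source populations, so I will test within lineages if I have enough shoots. I would want genome-wide SNPs before making claims about ancestry, because so few markers can miss admixture.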